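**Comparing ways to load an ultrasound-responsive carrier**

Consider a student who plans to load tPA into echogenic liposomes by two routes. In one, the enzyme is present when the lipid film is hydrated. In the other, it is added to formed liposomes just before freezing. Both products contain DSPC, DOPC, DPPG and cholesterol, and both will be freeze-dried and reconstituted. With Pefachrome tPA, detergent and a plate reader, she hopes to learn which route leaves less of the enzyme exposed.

It is tempting to assume that intact particles reveal only their surface enzyme. Yet these liposomes hold some tPA that is hidden from proteins, including plasminogen and the inhibitor PAI-1, while remaining active toward Pefachrome. Judged by the rise in rate on lysis, both routes could appear to have protected almost nothing. The student should instead silence the exposed enzyme with PAI-1 and measure what is left.

She first handles both products identically. Washing away loosely bound tPA in physiological buffer raises the shielded share from around 5–20% to around 35–40%, which could easily be mistaken for better loading. She also omits fibrin, because it partly protects surface enzyme from inhibition.

Each product, and a matching solution of free tPA, is made up at 3–5 µM enzyme in 20 mM HEPES, 130 mM NaCl, pH 7.4. Four equal-volume portions are treated with buffer (A), PAI-1 (B), Triton X-100 (C), or Triton and afterward PAI-1 (D). The detergent is used at 0.5% and the inhibitor in twofold molar excess, each for five minutes at room temperature. A 40-fold dilution and further serial dilutions follow, in buffer supplemented with 1 mg/mL BSA. Finally, 100 µL is mixed with 100 µL of 2 mM substrate, and the initial slope is recorded at 405 nm.

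A beginner may see color developing in B and blame the inhibitor. If that activity largely disappears in D, however, it belongs to shielded enzyme. Inhibition or lysis needs attention when free tPA resists PAI-1 or D remains substantial.

Ordinarily, the shielded percentage is **100 × B/A**, quoted with its background, **100 × D/C**. A value of B close to D indicates little shielding.

Experience with lysis varies among laboratories, so she checks both products by dividing C by the free enzyme's C/A. If this corrected C is clearly greater than A, the first estimate to try, though it awaits validation, is 100 × [1 − (A − B)/corrected C]. She then selects the route that reproducibly shields the larger share.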